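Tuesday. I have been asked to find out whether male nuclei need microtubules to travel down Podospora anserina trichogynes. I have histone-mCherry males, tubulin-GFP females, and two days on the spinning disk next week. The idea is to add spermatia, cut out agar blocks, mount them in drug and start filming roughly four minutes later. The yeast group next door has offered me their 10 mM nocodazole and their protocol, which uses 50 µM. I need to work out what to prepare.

The dose matters most, and I shouldn't borrow theirs. Podospora bundles survive even 175 µM, and immediate depolymerization takes about 350 µM. At 50 µM, I might watch nuclei travel along leftover bundles and wrongly decide that they need none. The evidence is narrow, other labs get mixed results, and tagged tubulin might change sensitivity, so I must see the clearing myself.

First, I need my own stock. The DMSO percentage is 100 × final ÷ stock, so theirs gives 3.5% at 350 µM. I'll make 10 mg/mL, which is 33 mM, warming gently if necessary.

Second, I'll prepare 350 µM as 10.5 µL of stock in a final 1 mL of mounting medium, with about 1.1% DMSO for the control. It dissolves poorly in water, so I'll dilute at the last moment and look for crystals.

Third, day one goes to titration at 30, 60, 120, 175 and 350 µM, using agar blocks and the same four-minute wait. I have to look at trichogynes, whose bundles are thicker than those in vegetative hyphae. I'll keep the lowest dose that clears them, which could lie between the top two.

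Fourth, on day two I'll mount crosses about four hours after adding spermatia and film both colors. A moving nucleus tells me little unless I can see that its cell has lost its bundles.

Fifth, I'll score the fraction migrating, leading-edge speed and maximum nuclear length. Untreated nuclei pause at septa, so I need whole recordings, and I won't count uncoordinated jiggling as migration.

Sixth, arrest at such a dose could be toxicity. I'll try a washout, look for leading edges following bundles in untreated cells, and test actin separately with 25 µM latrunculin B.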